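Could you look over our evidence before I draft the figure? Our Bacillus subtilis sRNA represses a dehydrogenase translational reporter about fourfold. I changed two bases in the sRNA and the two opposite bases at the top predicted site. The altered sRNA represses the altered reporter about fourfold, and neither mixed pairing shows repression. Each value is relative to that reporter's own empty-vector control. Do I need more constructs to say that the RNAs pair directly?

No, you can draft the figure. Extra constructs matter when the mutated sRNA bases also pair at a second site, so that repairing one site gives no rescue or leaves wild-type repression in place. Your altered reporter regains full repression with the altered sRNA and escapes the original sRNA. That is a clean specificity switch from one site, and it establishes pairing there.

Plot all four combinations as empty-vector activity divided by activity with sRNA, show the replicates, and draw the duplex alongside with the substitutions marked.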